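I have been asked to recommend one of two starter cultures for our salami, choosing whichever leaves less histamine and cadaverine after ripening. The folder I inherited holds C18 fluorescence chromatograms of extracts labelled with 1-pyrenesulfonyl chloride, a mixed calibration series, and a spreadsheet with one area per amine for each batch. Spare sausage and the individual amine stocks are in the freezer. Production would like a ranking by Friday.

My ranking will only be as good as those areas, and a single entry for histamine worries me. With this label it can form three doubly labelled products that all show excimer fluorescence yet elute minutes apart. The linear amines each form one. Two histamine peaks may have been discarded as impurities, and the third, just behind cadaverine, may have been counted with it. I could end up blaming a culture for the wrong amine.

I will therefore label histamine by itself at several levels and search the full run against a reagent blank, keeping peaks that rise with dose and emit near 486 nm. The pattern has not been widely confirmed, so I need to see it on our column.

If cadaverine and its neighbour have a resolution of at least 1.5, I can reintegrate the old files. Otherwise I must change the gradient and rerun. Either way, I will total the histamine areas in every calibrant and extract.

Sausage may also suppress the response, so I will compare spiked and pure slopes, use standard addition before extraction if they disagree, and check recovery. Then I can compare cultures.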